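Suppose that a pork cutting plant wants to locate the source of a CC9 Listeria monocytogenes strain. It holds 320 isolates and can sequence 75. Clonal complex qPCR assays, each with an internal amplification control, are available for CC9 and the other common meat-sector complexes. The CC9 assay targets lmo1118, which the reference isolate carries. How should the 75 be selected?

PCR inhibition is the familiar concern, but the internal controls would expose it.

Less obviously, membership of a family is being judged from a single character. Members that lack it vanish from the count even when the test runs perfectly. A comparable gap arises in microscopy, where the dye DiI outlines ordinary membranes but can miss very thin tubules, possibly because it enters them poorly.

Here the character is lmo1118, which some isolates lack despite being only a few alleles from marker-positive relatives across the genome. Selecting only positives could discard the isolates from the source itself and direct cleaning to the wrong machine.

A CC9-negative isolate should therefore remain a candidate until it is positively typed as something else. First calibrate each assay with known isolates at a consistent input, such as 5–15 ng. Put the Ct cutoff just above the early true positives, since a published cutoff can admit late signals from the wrong complex. Screen for CC9, then take negatives through the other assays in order of local frequency, removing only clear positives. Confirm the species of the unassigned remainder and sequence them. Fill the remaining places with CC9 positives from varied locations and dates, and identify matches by genome-wide distance to the reference.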